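Dear colleague,

To study how an enzyme loads isoleucine onto transfer RNA without correcting its mistakes, biochemists mutate its proofreading site. In some versions of the enzyme, this also slows the distant loading step severalfold, for unknown reasons. The slowdown is then easily credited to the missing proofreading.

Microbiologists meet something similar when they chelate calcium to ask whether Clostridioides difficile spores need it as a germination signal. Germination stops, and the signal looks essential. Yet the chelator also takes away trace calcium, which probably does a separate job as a cofactor.

The mechanisms differ, but each intervention removes more than its user has in mind. Now consider your proposal.

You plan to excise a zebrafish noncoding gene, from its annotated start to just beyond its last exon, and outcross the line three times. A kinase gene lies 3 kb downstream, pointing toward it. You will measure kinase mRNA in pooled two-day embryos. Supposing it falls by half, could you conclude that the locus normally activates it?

Like the chelator, your excision takes everything, including the places where polymerase is told to stop. If transcription really begins upstream of the annotation, a promoter will survive without its terminator. Its RNA could run antisense through the kinase gene and perhaps depress it, and you would announce an activator that doesn't exist. Unlike the spores, your fish would have gained something, a new transcript, which you can look for directly. The evidence for such extensions is thin and comes from mice, so in fish this is a suspicion.

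Before concluding anything, make strand-specific libraries from mutants and wild-type siblings. Inspect coverage across the whole interval, including the upstream gene, since either strand can lose its termination signal and even divergent neighbors can be reached. See whether signal returns to background before each gene, and confirm extensions with long reads. If one enters the kinase gene, claim only an effect of this allele, and insert a terminator, which should restore expression if readthrough is responsible.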